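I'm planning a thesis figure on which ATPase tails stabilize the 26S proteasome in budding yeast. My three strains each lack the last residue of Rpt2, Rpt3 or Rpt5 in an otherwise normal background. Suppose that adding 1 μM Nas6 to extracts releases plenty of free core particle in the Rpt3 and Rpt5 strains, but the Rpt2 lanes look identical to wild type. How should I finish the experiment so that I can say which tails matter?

Make an Rpt2 strain lacking all three residues of the HbYX motif. The one-residue mutant can look as resistant as wild type, while the full deletion reveals dissociation. The shortened tail might still grip its pocket through the tyrosine, or its defect might be below detection. You need the same new strain either way, and in budding yeast it leaves enough 26S to work with.

1. Keep your Rpt3 and Rpt5 strains. A clear defect from a one-residue deletion already shows that the tail contributes.

2. Grow wild type, both Rpt2 mutants and the Rpt5 mutant, which will be your sensitive control. Rpt3 is less convenient for this because its mutants accumulate free particles before treatment.

3. Make extracts in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP.

4. Treat each with 0, 1 and 10 μM Nas6. The routine series is 0, 0.1 and 1 μM, but resolving a negative calls for the higher range.

5. Add ATPγS before Nas6 in a parallel sample. This almost abolishes dissociation, even with full deletions. Use Rpn14 as the negative control protein, and avoid Hsm3, which dissociates wild type too.

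6. Run 4% native gels and immunoblot them, since peptidase activity alone can understate assembly. Compare every treated lane with the same strain's untreated lane. Expect the Rpt2 effect to be visibly smaller than the Rpt5 effect.

If the sensitive control fails, fix the assay before interpreting anything. If it responds but neither Rpt2 allele does, measure affinity or gating before calling the motif dispensable. If both alleles respond, either will serve at the effective dose. If only the full deletion responds, put that strain in your figure and conclude that all three tails contribute to stability.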